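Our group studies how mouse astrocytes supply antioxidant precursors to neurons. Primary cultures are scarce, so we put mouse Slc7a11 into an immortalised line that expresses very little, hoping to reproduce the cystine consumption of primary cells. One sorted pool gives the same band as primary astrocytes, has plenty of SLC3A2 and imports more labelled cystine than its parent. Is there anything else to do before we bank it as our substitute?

You still need a direct uptake comparison with the primary astrocytes. At equal band strength, your pool may well import less. Introduced SLC7A11 tends to underperform even at modest levels, probably because other transporters compete for the SLC3A2 that takes it to the membrane. Plentiful SLC3A2 may already be occupied, and exceeding the parent shows only that some added protein works.

Sort further pools, including some with bands clearly above the primary cells. Plate them beside parental and primary cultures, all unstressed. Give each well of a 12-well plate medium containing 5 µM cystine and 0.04 µCi of [14C]cystine, stop while accumulation is linear, and include erastin wells to verify the transport route.

For each culture, calculate (counts − background) ÷ cell number, then divide by the parental result. Bank the pool closest to the primary cells on that scale. It will probably look overexpressed.

This expectation comes from a handful of lines with tagged protein and may not hold in mouse astrocytes. Plotting uptake per milligram of protein against normalised band intensity will tell you.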